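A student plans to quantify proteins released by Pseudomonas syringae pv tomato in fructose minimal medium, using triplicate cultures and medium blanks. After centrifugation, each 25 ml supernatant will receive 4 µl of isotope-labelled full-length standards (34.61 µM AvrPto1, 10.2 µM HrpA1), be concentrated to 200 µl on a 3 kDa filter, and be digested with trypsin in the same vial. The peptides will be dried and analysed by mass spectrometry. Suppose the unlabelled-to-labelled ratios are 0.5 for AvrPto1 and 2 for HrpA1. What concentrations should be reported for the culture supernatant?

Isotope dilution relies on the standard and the native protein behaving alike from the moment they are mixed. The most obvious threat is the 125-fold concentration step, since dilute proteins can stick to a membrane or pass through it. However, both proteins, at roughly 18 kDa for AvrPto1 and 11 kDa for HrpA1, are well above the 3 kDa cutoff, and the full-length standards are added beforehand. Losing even half of each protein would reduce light and heavy signals together and leave the ratio intact. Loss would matter if it pushed the peptides towards the detection limit, but the spikes are tens to over a hundred picomoles, ample for mass spectrometry even with poor recovery.

The method also assumes comparable digestion, which is most secure for soluble monomers. Native HrpA1 can be assembled into pili, which might digest more slowly than the standard and so read low. A twofold error would require native peptide recovery to be only half that of the standard. That is possible with a mild, incomplete digest, but the subunits are held together noncovalently, and ordinary denaturation followed by thorough digestion should largely remove the difference. Digesting in the same vial also helps recover adsorbed material. Nothing given justifies a correction. Pili that sediment with the cells fall outside the quantity requested, which is the supernatant content.

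The AvrPto1 spike is 4 µl × 34.61 µM, or 138.44 pmol, so a ratio of 0.5 corresponds to 69.22 pmol of native protein. The HrpA1 spike is 40.8 pmol, so a ratio of 2 corresponds to 81.6 pmol. Dividing by the original 25 ml gives the values to report: about 2.8 nM AvrPto1 and 3.3 nM HrpA1. No further correction for recovery or concentration is needed.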